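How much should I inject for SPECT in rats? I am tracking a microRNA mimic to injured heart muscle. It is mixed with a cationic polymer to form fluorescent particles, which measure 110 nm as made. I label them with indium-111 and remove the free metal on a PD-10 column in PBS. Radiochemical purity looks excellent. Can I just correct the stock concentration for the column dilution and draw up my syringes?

Filter the pool first, then work out the volume from what comes through. Your 110 nm reading describes the particles before the column. Complexes held together by charge can clump into micron-sized aggregates during desalting into PBS. These still carry label, so purity looks fine, but they can stick in lung capillaries and add misleading signal beside the heart.

Do the following with nonradioactive indium first, checking size by dynamic light scattering (DLS) after labeling, after the column and after the filter.

1. Wash the column with about 25 mL PBS, apply the reaction, and collect PBS fractions of about 0.2 mL.
2. Read their fluorescence and, in the real run, their activity. Combine about 1 mL from where the two peaks overlap.
3. Push this through a sterile 0.22 µm PVDF syringe filter. Expect to keep roughly four fifths. DLS exaggerates large particles, so a big aggregate peak need not mean a big loss.
4. Assay the filtrate for activity per milliliter, and read its concentration from a fluorescence curve made with your own particles. It may be around twenty times weaker than the stock.
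5. Multiply the dose per kilogram by the rat's mass and divide by that concentration. Make sure the resulting volume is allowed and holds enough activity for SPECT.

The practice filtrate should show one population with a polydispersity index below about 0.3. On an agarose gel, it should release free RNA with heparin and none without. Keep thin-layer chromatography as your purity check on the radioactive batch.

Use the least chelator that labels well, since too much can enlarge particles toward 200 nm, where this filter becomes unsuitable. The approach rests on one siRNA platform, and the lung benefit is inferred from size, so let your practice run establish recovery and RNA retention.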